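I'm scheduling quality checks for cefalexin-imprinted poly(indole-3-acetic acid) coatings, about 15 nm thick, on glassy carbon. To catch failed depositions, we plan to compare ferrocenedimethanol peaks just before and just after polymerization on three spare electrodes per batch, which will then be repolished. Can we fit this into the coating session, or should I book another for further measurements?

Probe residue contaminating your sensors would be the usual concern, but you are testing only spares.

More relevant is that you're judging a barrier by a reaction that needs very little access. Such a signal can stay near its upper limit despite considerable obstruction. After template extraction, this polymer becomes thinner and more porous, and ferrocenedimethanol reacts so freely that it misses drug rebinding. That measurement calls for ferricyanide, which remains hindered.

Your readings, however, come before any extraction. At that stage a properly formed film blocks ferrocenedimethanol, while an uncoated electrode gives a large peak. Those are exactly the outcomes you want to distinguish.

One session is enough. Record each bare peak, polymerize, rinse and read again with the same settings, taking the peak's disappearance as evidence that the coating formed.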